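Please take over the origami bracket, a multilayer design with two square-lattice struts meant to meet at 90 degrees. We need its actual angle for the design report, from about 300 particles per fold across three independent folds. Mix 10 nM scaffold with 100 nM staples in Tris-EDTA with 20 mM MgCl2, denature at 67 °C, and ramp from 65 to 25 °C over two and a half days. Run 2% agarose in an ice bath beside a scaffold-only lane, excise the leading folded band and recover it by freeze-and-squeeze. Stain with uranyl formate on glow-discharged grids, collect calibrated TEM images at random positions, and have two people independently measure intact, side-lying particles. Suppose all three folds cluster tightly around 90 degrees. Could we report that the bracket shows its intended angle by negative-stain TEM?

The first consideration is whether the bracket reaches the grid properly folded. A tenfold staple excess, 20 mM magnesium and a slow ramp are reasonable for a multilayer design. Starting at 67 °C is adequate to loosen a single-stranded scaffold, and although prolonged warmth can nick DNA, serious damage should appear as smearing or broken particles. The scaffold-only lane helps identify the folded product, and TEM then confirms what the leading band contains.

During purification, the structure needs magnesium to keep its helices packed. The usual magnesium-containing origami gel buffer supplies this and accompanies the particles through freeze-and-squeeze, while the ice bath limits heating. Extraction can damage some particles, but frayed struts or loosened joints would tend to broaden the angle distribution. They would be unlikely to create the same narrow peak at the designed value in three separate folds.

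On the grid, each bracket adsorbs, meets acidic stain and dries, any of which could distort its joint. A bracket lying on its side, however, has both struts parallel to the support, so the angle is seen with little projection error and flattening acts mainly perpendicular to it. Surface forces could still shift a flexible joint, but nothing stated suggests that they would pull it specifically to 90 degrees. This would matter more for a claim about the angle or stiffness in solution, whereas the proposed statement names the measurement method.

Selection is the remaining concern. Excising one band and measuring intact particles means the result describes purified, well-formed brackets and does not estimate folding yield. Neither criterion requires a right angle, and random fields with independent measurements limit the opportunity to favour attractive examples.

I would go ahead as planned. Given the supposed result, you could report that the intact, side-lying brackets show their intended angle by negative-stain TEM, with the measured mean and spread. I am confident that the risk of a preparation artefact overturning that statement is low.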